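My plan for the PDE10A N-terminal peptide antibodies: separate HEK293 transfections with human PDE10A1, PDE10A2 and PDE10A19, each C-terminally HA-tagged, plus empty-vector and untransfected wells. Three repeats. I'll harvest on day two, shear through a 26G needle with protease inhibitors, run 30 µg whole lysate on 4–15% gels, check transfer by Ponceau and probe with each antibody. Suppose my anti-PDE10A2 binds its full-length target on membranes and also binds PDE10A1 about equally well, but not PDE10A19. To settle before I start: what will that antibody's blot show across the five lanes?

PDE10A1 and PDE10A2 differ only at their short N-termini, by roughly 1 kDa, so they will essentially co-migrate on a 4–15% gel. That would matter in a mixture, but each has its own lane here.

Expect a strong band at roughly 90 kDa in the PDE10A2 lane and a matching band in the PDE10A1 lane, of similar intensity if expression is similar. The PDE10A19, empty-vector and untransfected lanes should be essentially blank at that position, since any endogenous HEK293 PDE10A will be slight beside overexpressed protein. All three repeats should give this pattern, showing that the antibody distinguishes PDE10A1 and PDE10A2 from PDE10A19, but not from each other.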